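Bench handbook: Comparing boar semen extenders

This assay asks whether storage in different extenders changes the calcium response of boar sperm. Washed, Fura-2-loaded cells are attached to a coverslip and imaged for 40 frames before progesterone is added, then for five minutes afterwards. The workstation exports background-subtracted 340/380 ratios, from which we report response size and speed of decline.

The usual practice is to subtract one resting value, but unequal fading at the two wavelengths can move the ratio and bias both readouts.

1. Average across the cells, because this reduces noise.
2. Fit D(t) = a·exp(−bt) to pre-progesterone frames only, because even the last frames often contain elevated calcium. Permit negative b, since drift can run upward.
3. Extend D to the end and scale each cell's ratio by D(0)/D(t), because fading acts multiplicatively.
4. Verify that nonresponding sperm read flat, which tests the extension, before subtracting baselines and measuring responses.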